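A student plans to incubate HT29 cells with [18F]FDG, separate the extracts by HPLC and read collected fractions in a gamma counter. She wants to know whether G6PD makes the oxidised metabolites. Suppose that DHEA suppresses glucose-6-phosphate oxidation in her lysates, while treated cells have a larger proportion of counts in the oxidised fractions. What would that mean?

**Would it exclude G6PD?**
No. Lysate inhibition may not predict even the direction of FDG's cellular response. In HT29, both DHEA and G6PDi-1 increase uptake and the oxidised proportion.

**What would identify the enzyme?**
Separate, drug-free knockdowns, verified by immunoblot, would. Silencing G6PD removes roughly two thirds of that proportion in HT29, whereas silencing H6PD does little.

**What should she do next?**
Since laboratories get differing results, she should check each inhibitor against vehicle in her intact cells, counting uptake and fractions, then run both knockdowns beside a non-targeting control.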